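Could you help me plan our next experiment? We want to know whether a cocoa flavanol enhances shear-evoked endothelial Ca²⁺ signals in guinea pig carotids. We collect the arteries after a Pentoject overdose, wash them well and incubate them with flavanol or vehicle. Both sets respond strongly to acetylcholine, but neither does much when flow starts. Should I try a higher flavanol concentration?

Get a working control response first. In rat carotids, Pentoject can leave washed endothelium responsive to acetylcholine yet almost silent under flow, an effect that Euthatal, another pentobarbital brand, does not seem to share. Whether guinea pigs are affected is unestablished.

Confirm that your chamber is perfusing. Then ask your veterinarian to arrange approved CO₂ euthanasia for a few animals, and compare the percentage of cells responding to flow alone with that after Pentoject. If responses appear, switch methods and repeat your original flavanol concentration. Accept a replacement barbiturate only after it passes the same flow test.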